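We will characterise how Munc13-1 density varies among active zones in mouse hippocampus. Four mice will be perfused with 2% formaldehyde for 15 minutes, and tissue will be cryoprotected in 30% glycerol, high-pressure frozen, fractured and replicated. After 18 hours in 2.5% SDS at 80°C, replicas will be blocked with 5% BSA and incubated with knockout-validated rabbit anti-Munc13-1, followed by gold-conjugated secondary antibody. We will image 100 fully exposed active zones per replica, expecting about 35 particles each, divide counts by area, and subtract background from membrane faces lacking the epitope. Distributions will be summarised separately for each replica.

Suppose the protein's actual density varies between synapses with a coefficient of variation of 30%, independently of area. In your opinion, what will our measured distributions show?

Munc13-1 begins on the cytoplasmic side of the presynaptic membrane, so after fracture it lies beneath the protoplasmic face. SDS clears away the tissue, and some of this peripheral protein may leave with it. Only the retained, accessible fraction can then bind primary antibody and gold. A common fractional loss lowers the mean without changing relative variation, and about 35 particles per active zone would indicate useful retention.

The concern is whether retention and labelling are uneven enough to create the spread. Differences in overall efficiency between replicas cancel from each replica's coefficient of variation. Patchiness within a replica remains, but would need to approach 30% to rival the biology. Fully exposed active zones on one replica share the same digestion and antibody solutions, with no embedding resin or tissue depth to penetrate, so nothing here suggests an effect that large. An illustrative 10 to 15% local variation would add only about two to three percentage points to the final coefficient.

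Random antibody binding adds counting noise even on a uniform replica. With 35 particles, the Poisson coefficient of variation is one over the square root of 35, or about 17%. Independent variances add, so combining this with the true 30% gives roughly 34 to 35%. Dividing by area removes the effect of size on expected counts, although small active zones remain noisier. Subtracting a low background changes little.

The measured distributions should therefore show clear heterogeneity, with a coefficient of variation of roughly 35% in each replica, about twice that expected from counting alone. Around three quarters of the variance will reflect real differences between synapses. Mean gold density may differ between replicas and will not equal absolute molecular density, but the relative spread will be a reasonably faithful, slightly broadened picture of the true variation.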